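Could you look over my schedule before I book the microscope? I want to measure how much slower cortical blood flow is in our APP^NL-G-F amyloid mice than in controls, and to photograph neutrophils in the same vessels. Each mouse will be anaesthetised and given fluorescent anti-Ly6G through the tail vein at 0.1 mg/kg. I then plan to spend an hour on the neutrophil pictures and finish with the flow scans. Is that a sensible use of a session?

Move the flow scans to the start, ahead of the antibody, and calculate the deficit from those. In anaesthetised APP^NL-G-F mice, your dose raises cerebral blood flow within an hour and a half, whereas no rise is detected in wild-types. Your present schedule could therefore bring the groups closer together before you measure them.

Results differ between labs, so run a check too. Take a baseline in some model mice, inject either your antibody dose or the same volume of vehicle, and follow flow for the length of a normal session. If it climbs further from baseline with antibody, labelling is altering your measurement.

Is the new order sure to work? You can rely on the fact that an injection cannot change a recording you have already made. As a practical fix, it rests on that logic rather than on a validation, so treat it as the first thing to try, with the vehicle comparison alongside. Book enough time for both, and put the flow scans first on every session sheet.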